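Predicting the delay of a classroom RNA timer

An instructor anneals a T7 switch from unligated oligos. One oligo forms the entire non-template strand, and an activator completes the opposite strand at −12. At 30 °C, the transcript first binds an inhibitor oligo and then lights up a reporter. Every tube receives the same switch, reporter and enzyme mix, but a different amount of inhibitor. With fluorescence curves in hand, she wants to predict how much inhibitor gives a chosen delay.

Suppose that RNA appears at a steady rate r after a lag L. By time t, its total concentration is r(t − L). If binding is fast and one-to-one, half the signal appears once the RNA has neutralized the free inhibitor I and occupied half the reporter target T. Thus r(t½ − L) = I + T/2, which gives

t½ = L + (I + T/2)/r.

Promoter construction affects r. A non-template nick at −12 slows transcription enough to roughly double such response times, whereas a template nick leaves it near the intact rate. Tubes with different nick placements could therefore not share one fitted rate.

Here, however, every tube contains the same switch, and its non-template strand is a single oligo. The slowing nick is absent, and one ordinary calibration line is appropriate.

Plot t½ against I + T/2. The slope is 1/r and the intercept is L. For a desired half-response time t, use I = r(t − L) − T/2. Stay within the range where the plot is straight, since transcription eventually slows.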